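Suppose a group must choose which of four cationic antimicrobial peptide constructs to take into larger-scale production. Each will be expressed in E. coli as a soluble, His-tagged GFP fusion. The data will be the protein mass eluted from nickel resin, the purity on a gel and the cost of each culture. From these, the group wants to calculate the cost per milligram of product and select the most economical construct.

Incubate each lysate with 0.2% sarkosyl for 15–18 hours at room temperature, before clarification, and base the costs on those preparations. The argument follows from how an eluate is formed.

Let S be the soluble fusion produced, r the fraction recovered from the resin, and C the mass of contaminants eluted. Product mass is rS, purity is rS/(rS + C), and unit cost is total cost divided by rS. Eluted mass tracks production only when r is similar across constructs and C is small.

For cationic fusions, r can be low despite good solubility. Product then falls, contaminants dominate, and a productive construct looks expensive. Correcting for purity removes C from the estimate but cannot restore what flowed through.

The overnight treatment raises both recovery and purity. Exposure of a hidden tag is one untested explanation, and the calculation does not depend on it. After gentle mixing, clarify, load, wash and elute with imidazole plus 0.2% sarkosyl. Dialyze and assay each product, because antimicrobial function may not be preserved. Choose the construct with the lowest cost per milligram of pure, active fusion.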